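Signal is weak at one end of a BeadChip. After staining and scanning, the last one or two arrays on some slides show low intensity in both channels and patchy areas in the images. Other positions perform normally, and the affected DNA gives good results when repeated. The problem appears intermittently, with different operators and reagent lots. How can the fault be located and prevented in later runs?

The likeliest cause is uneven reagent coverage in the flow-through chamber during extension and staining. Patchy loss in both channels at one end, with DNA that repeats well, suggests trapped air or a poor capillary gap. Next most likely are drying or underfilling during hybridization, then uneven final coating or a slide not sitting flat in the scanner.

Start with the control probes for the affected arrays. Staining controls don't depend on hybridization, so if they are weak too, suspect the chamber or the scan. If staining and extension controls are normal but hybridization and sample-dependent controls are weak, suspect loading or drying. Also clean the back of one affected slide, reseat it and rescan. Recovery points to seating or focus, often from XC4 on the underside.

For chamber faults, use clean, unchipped glass back plates, a single new spacer of the correct type and properly seated clamps. Assemble submerged in the specified buffer, check for bubbles, and reassemble if you see any. Make sure the rack is level, and watch the first additions, since a reservoir draining much faster or slower than its neighbors identifies a bad assembly. If a robot dispenses, check tip alignment and volumes.

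For hybridization faults, load the full volume and confirm that each array fills completely. Check that the humidifying reservoirs contain the specified PB2, replace worn gaskets and latch the lids evenly. After peeling off the seal, submerge each slide immediately, and keep the wash and coating baths deep enough to cover it.

An intermittent fault across operators and lots often follows one piece of hardware, so number the back plates, frames and hybridization chambers, and log them with rack and scanner positions for every slide. Swap suspect parts between positions and retire whichever the fault follows. If it follows none, send Illumina the images, control plots and barcodes, and ask about slide defects and a scanner check. Meanwhile, keep irreplaceable samples away from the end positions.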